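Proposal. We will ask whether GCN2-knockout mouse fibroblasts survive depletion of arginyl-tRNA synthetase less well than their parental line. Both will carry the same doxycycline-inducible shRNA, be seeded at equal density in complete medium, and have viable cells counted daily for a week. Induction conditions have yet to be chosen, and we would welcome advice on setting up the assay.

Review. Your challenge is the withdrawal of something indispensable, so enough of it will kill either line. A stress response can probably carry cells through a partial shortfall, whereas near-total loss leaves it nothing to salvage. If you choose doxycycline for the deepest silencing, parental cells may gain nothing from their GCN2, and you would report it as dispensable.

That is an extrapolation from C. elegans, where RNAi against this enzyme kills gcn-2 mutants and wild type equally fast under full induction, but separates them at a quarter of the inducer concentration. Your cells need their own calibration.

Please treat knockdown as a dose and aim for partial depletion, since the strongest setting risks a false negative. Run a broad doxycycline dilution series on the parental line, holding exposure time constant. Select two concentrations that reduce survival reproducibly but modestly, and compare the lines at those and at full induction. Include a non-targeting shRNA at each concentration, express survival relative to it, and check that the transcript falls similarly in both lines. If severity is masking a role for GCN2, a gap should open at the lower doses.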